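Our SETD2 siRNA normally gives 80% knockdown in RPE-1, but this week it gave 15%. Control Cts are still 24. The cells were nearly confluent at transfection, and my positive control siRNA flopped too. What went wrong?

The cells were most likely too dense. RPE-1 cells become contact inhibited and transfect poorly near confluence, and the failed positive control points to delivery rather than your SETD2 siRNA. The steady control Cts suggest that the RNA and qPCR are fine.

Repeat with actively growing cells at 30 to 50% confluence, or reverse transfect about 100,000 to 150,000 cells per well of a six-well plate. Keep your usual siRNA dose and harvest time.

The other suspect is lipid that has aged or been frozen, so run your positive control with both the current tube and a fresh one, making the complexes in fresh Opti-MEM. If both work, it was density, and if only the new tube works, discard the old one. If neither does, thaw earlier-passage cells and use fresh siRNA aliquots.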